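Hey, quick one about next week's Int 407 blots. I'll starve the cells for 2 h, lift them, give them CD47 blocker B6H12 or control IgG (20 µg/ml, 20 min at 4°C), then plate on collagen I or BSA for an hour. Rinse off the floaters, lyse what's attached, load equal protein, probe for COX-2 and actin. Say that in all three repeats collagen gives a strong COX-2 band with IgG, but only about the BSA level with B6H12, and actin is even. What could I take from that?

The first alternative I'd consider is that B6H12 simply stops cells sticking to collagen. But you discard the floaters and load equal protein from attached cells, with even actin. Fewer attached cells would reduce your lysate yield without itself reducing COX-2 per lane. To explain a fall all the way to the BSA level, the remaining cells would need to have almost no productive collagen contact despite surviving the rinse, or be a very different subpopulation. That is much less likely than a reduced response in attached cells. They might spread less, but that could be part of how CD47 supports integrin signalling, and a photograph before lysis would show it.

The cold incubation and antibody exposure are shared with the IgG control, which still gives a strong band. So the handling and one-hour window evidently allow induction, and neither explains its loss with B6H12.

You could conclude that B6H12 largely prevents collagen I-induced COX-2 protein expression in attached cells, supporting a requirement for CD47 in that response. It wouldn't show that CD47 binds collagen directly or identify the partner integrin, and CD47 knockdown would be the natural independent confirmation. When writing it up, describe the result as applying to Int 407 cells, since the line is HeLa-derived and doesn't by itself establish what normal intestinal epithelium does.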